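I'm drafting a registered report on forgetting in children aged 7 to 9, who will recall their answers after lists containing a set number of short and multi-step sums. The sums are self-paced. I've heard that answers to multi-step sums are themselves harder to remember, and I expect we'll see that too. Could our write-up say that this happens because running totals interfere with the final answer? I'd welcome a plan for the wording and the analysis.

Children in this age range do recall long-sum answers worse, although the time spent on a sum is no part of its own answer's retention interval. You can state that plainly. However, lengthening a sum adds steps, time and presumably effort together, and your design can't single out one of them.

For the wording, I suggest: "We expect poorer recall of answers to multi-step sums. Competition from running totals is one possible explanation, and weak encoding after effortful calculation is another."

The analysis is the same under either account. First, estimate the cost by contrasting long-sum and short-sum answers in the final position. Say that subsequent sums cannot produce a gap there, while noting that the preceding sums differ.

Second, protect your forgetting estimate, which matters more than naming a cause. Your set mix tends to give short-sum answers the longer delays, so forgetting could look smaller than it is. Register a model containing serial position, own sum length and later sum lengths as your primary analysis, and report the two length effects separately.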